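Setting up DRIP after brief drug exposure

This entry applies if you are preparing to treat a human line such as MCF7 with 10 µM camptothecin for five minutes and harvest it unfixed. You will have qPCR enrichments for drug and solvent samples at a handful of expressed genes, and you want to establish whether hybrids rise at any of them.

What can go wrong: Treated samples may resemble controls even when the drug has worked. At selected loci, instant lysis abolishes the detectable gain where the response is transient and lowers it where the response persists.

Probable reason: SDS prevents trapped topoisomerase I from resealing its nicks. These are thought to destabilize hybrids during extraction, though this has not been established.

What to do: Take off the drug, wash with PBS and leave the cells in drug-free medium for 15 minutes, reasonably at 37°C. Then lyse using 0.5% SDS and 62.5 µg/ml proteinase K. Match this interval in the solvent samples and record it. The signal may include hybrids that grew after washout, so it can misrepresent the five-minute level.

For an unfamiliar line or locus: Run replicates with and without the wait, including a spike-in, a negative locus and RNase H digestion. Should neither show induction, check the drug and your choice of loci. Use instant lysis if all gains match or exceed the recovered ones. Keep the wait whenever it reproducibly improves an RNase H-sensitive gain.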